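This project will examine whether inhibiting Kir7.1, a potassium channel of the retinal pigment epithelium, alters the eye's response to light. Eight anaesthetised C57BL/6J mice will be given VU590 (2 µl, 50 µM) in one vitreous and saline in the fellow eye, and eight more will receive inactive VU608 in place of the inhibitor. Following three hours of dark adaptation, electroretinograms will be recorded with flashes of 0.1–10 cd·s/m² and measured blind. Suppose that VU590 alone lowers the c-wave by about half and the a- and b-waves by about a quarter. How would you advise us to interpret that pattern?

Let's start with what each comparison removes. The fellow eye shares the animal's anaesthesia, temperature and dark adaptation, and it also receives the needle and the volume. Two microlitres is a lot for a mouse eye, so could injection damage explain the loss? It would have to fall consistently harder on the VU590 eyes. With solvent matched, VU608 also covers the vehicle and the test-eye handling, so its lack of effect makes that explanation unlikely.

What VU608 cannot cancel is an action peculiar to VU590, which crosses the neural retina before reaching the epithelium. Dilution into roughly 5 µl of vitreous gives about 15 µM before clearance, around the range for partial Kir7.1 block. VU590 also inhibits Kir1.1, but that channel has no established major role in the electroretinogram. The obvious retinal candidate is Müller cell Kir4.1, on which VU590 has little effect at such concentrations. Blocking it would also remove a negative component and tend to enlarge the c-wave. A purely bipolar cell action would not readily explain the smaller a-wave.

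Could we simply be seeing weaker photoreceptors? The c-wave depends on their lowering subretinal potassium in light, so some of its loss may follow theirs. With roughly proportional scaling, we would expect 75% to remain, yet we have 50%, a further reduction of a third. The a-wave is an imperfect proxy for that slow potassium signal, but the excess lies just where apical Kir7.1 block predicts it.

We would therefore read the pattern as good pharmacological evidence that Kir7.1 in the pigment epithelium helps generate the c-wave and supports the retinal light response. The smaller, parallel a- and b-wave losses most likely reflect disturbed subretinal potassium handling affecting photoreceptors, with the reduction passed on to bipolar cells. That secondary route remains an inference, and the a- and b-wave changes do not by themselves imply a neuronal drug target.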